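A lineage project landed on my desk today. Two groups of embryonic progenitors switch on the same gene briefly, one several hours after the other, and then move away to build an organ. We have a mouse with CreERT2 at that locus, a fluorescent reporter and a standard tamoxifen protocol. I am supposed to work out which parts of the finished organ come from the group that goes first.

The fraction of a tissue that gets labelled reflects how much Cre its progenitors made as well as when the drug arrived. One dose works for a day or more, so it will reach both my groups. If the gene starts weakly, as T does in the streak, an early dose could mark the second group several times better. Moving the dose ahead of expression would pair leftover drug with little Cre and mark few cells.

I therefore need to order the groups by which escapes labelling first. I will use two-hour matings, stage parallel litters, and give each experimental litter its dose a few hours later than the last. Once the organ has formed, I will calculate labelled area over total area for each region and compare regions within each embryo. Those that drop out first come from cells that finished expressing the gene first.

I should also stain both stages together for the oestrogen receptor domain. A rising nuclear signal would warn of bias, although its link to efficiency is only correlative. Marking the first group alone would need a driver that the second lacks.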